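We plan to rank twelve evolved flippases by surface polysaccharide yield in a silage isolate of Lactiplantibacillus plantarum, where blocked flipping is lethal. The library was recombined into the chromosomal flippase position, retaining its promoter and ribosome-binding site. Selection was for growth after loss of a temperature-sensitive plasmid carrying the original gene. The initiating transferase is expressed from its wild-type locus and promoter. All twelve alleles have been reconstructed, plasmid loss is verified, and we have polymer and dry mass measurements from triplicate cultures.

The ranking will use the existing measurements directly. Rescue can overstate a flippase's usefulness when it is selected with the initiating enzyme on an inducible promoter. Weak variants may then survive selection yet die at native expression, even though that host makes almost normal polymer with its original flippase. In our selection, initiation was already under wild-type control and each allele was at normal chromosomal dosage. The variants have thus met the relevant demand, and a second test strain would repeat the same conditions.

For each culture, we will divide polymer by dry mass and express the result relative to the mean for wild type grown alongside it. We will show all three values and their mean for each allele, with a confidence interval, and avoid claiming an order where differences are within experimental uncertainty. Colony size and cell shape will accompany the yields.

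Reconstruction and verified plasmid loss already address background mutations and residual original flippase. Every allele that makes polymer will be reported as supporting growth at native pathway expression, and the highest producers will go forward.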